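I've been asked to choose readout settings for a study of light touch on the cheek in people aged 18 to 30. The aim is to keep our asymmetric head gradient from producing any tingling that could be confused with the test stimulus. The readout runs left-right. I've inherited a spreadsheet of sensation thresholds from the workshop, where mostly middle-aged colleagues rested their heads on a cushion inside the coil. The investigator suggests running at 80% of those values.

The threshold on the face-stimulating axis climbs steeply with age and footward displacement, perhaps 20 mT/m per centimeter. That is probably my readout axis, and my spreadsheet combines older heads with unknown positions. I could lose a third or more in the scanner, so 80% might put tingling right on the face. Checking the other axes wouldn't reassure me.

I need direct left-right measurements in 20–30 young adults, fully inserted in our RF coil, with glabella-to-isocenter distance read from localizers. I'll step up to first sensation at several rise times, refine, and ask where they felt it. Those rough sizes rest on one coil, so I'll repeat 2 and 4 cm outward to get our own slope.

Including people who feel nothing, I'll model sensation as logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ, where τ and G are zero-to-peak rise time and amplitude, and φₖ are centered age and offset. Setting this to zero gives the median for my youngest, deepest case. Half would feel that, so I'll go well below it and confirm that each participant feels nothing.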